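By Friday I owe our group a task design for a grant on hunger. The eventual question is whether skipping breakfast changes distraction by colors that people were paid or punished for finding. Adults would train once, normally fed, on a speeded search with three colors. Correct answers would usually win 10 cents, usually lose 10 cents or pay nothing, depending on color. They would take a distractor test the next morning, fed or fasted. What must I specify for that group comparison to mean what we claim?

Everything downstream depends on whether finding the loss color is really worse than missing it. My instinct is to secure cooperation with a hefty miss penalty, but then finding it would save money. We would be studying hunger's effect on learned avoidance under the wrong name.

I can do without that penalty. Within one session of speeded color search at 10-cent stakes, with negative feedback for free misses, people get about two-thirds of loss trials right overall, though performance dips near the end. The grant will specify these steps.

1. Volunteers start with $10 and do about 600 trials, each with an 800 ms deadline. Color assignments are counterbalanced, and we don't reveal the rules.
2. Correct loss responses yield −10 cents 80% of the time and +10 cents otherwise. Gain responses have the opposite odds, and neutral ones yield nothing.
3. Errors produce a beep and timeouts produce "Too Slow", with no deduction.
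4. The next target is always the color trailing in correct responses, with ties resolved randomly. I'll allow for about a fifth more loss trials than gain trials.
5. The test is an unrewarded shape search. We compare the groups on loss-minus-neutral and gain-minus-neutral response times, because an untrained baseline would mix in the effect of having been a target.

I shouldn't promise a loss effect. In the single-session version, a gain color adds around 15 to 20 ms, while a loss color distracts no more than trained neutral. I can't assume the same sizes after a night's delay or a fast.

The first milestone will be a full training pilot. I'll graph accuracy and timeouts by color, block and volunteer, and ask which color drained their balance and whether they passed it up intentionally. If they stop responding, I'll first try reducing the stakes or length. If neither graphs nor answers indicate learning, I'll strengthen training. If either does and they keep responding, we move on to the breakfast comparison.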